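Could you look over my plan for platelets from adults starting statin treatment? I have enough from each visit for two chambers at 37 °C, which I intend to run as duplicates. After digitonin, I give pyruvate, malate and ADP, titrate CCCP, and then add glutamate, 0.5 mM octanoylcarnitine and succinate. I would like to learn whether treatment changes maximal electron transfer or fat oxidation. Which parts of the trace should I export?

Exporting the final plateau could understate the maximum, because octanoylcarnitine at that dose can slow uncoupled platelets using NADH-linked fuels. Such a dip would not prove that statins impair fat oxidation. Its size is not established, so compare with a solvent injection on spare platelets.

Give your chambers different jobs. Run the first without octanoylcarnitine, retitrate CCCP after succinate, and export that peak as capacity. Keep the second coupled, recording flux with ADP and 0.1 mM malate, then again after octanoylcarnitine and cytochrome c. Report the increase as fatty acid oxidation.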